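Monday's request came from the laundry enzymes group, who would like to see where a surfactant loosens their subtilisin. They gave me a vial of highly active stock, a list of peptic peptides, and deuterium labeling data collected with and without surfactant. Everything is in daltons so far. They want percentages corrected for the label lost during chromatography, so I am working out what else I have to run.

I must block the active site before any denaturant goes in. Otherwise subtilisin could cut itself during full deuteration, despite 6 M guanidine, erasing peptides that span its cleavage sites. I'll treat one aliquot with PMSF, check that activity is gone, and deuterate it beside a solvent-only aliquot. The first gives maximum masses for vulnerable peptides. The second may preserve the catalytic serine peptide, which PMSF would shift from its expected mass. Support for this comes from just one other enzyme, so I'll compare both against the undeuterated intensities and look for rescue.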